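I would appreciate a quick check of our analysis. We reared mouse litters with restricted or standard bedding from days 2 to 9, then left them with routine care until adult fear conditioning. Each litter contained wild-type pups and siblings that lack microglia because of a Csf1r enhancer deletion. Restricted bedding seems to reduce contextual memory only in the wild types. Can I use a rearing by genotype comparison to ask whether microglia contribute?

Yes, go ahead with those four groups. Extra saline and uninjected controls matter when microglia are removed with injected liposomes, because the vehicle or procedure may combine with stress to produce the deficit. Your mice lack microglia genetically, so the wild types already show what restricted bedding does by itself.

Within each sex, estimate restricted minus standard for each genotype, accounting for litter, and report the interaction with its confidence interval. A clearly smaller deficit in mutants supports a microglial contribution, provided that they learn adequately after standard rearing.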